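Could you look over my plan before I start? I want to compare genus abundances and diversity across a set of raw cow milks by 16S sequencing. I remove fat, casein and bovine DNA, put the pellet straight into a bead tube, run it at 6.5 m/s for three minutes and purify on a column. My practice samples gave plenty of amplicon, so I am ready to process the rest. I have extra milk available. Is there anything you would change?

What catches my eye is that the pellet goes straight into the bead tube. Without prior digestion, even that much beating tends to give proportionally less Staphylococcus and Streptococcus and lower Shannon diversity. Plentiful amplicon will not warn you.

First, add lysozyme and 100 U mutanolysin in 450 µL lysis solution (MBL in the PowerFood kit) for 30 minutes at 37 °C. The published lysozyme amount is ambiguous; I would fix it at 25 µg/mL final. Follow with 10 µL proteinase K (12.5 mg/mL) for 30 minutes at 55 °C. Mix both at 350 rpm, then heat at 70 °C for 10 minutes. Retain your beads and column.

Second, test your speed, as harsher may not be truer. Using digested whole-cell standards containing those two genera, Gram-negatives and Corynebacterium, compare six 30-second runs at 6.5 m/s, cooled halfway, with 10 seconds at 4 m/s. Select by agreement with the known composition.

Third, results elsewhere vary, so extract your extra milk in replicate with and without enzymes. Drop digestion only if proportions, generalized UniFrac distances and diversity stay within replicate variation.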